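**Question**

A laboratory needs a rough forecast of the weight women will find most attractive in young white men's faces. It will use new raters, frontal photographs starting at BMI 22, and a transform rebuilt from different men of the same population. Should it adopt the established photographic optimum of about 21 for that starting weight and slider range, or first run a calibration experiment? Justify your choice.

**Model answer**

An estimate is being reused beyond the sample that produced it. This is risky when something held constant originally, and therefore missing from the error bars, both matters and changes. For example, the network layer most resembling a brain region can survive a change of listeners but not of scoring method.

For these faces, the change that matters is presentation: two-view 3D lifts the optimum by roughly 1.4 units, eliminating the preference for slimming. This laboratory keeps frontal photographs, along with the population and range. It replaces only the raters and source faces, each of which typically shifts the mean by only 0.1 to 0.2 units. It should forecast about 21 and proceed without recalibrating.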